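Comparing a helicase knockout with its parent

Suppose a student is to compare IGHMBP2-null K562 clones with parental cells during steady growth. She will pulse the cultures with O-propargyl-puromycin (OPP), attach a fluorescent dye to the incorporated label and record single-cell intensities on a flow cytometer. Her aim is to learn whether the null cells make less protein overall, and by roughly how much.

OPP labeling suits this aim. An ATF4 reporter becomes necessary in these cells when one wants to exclude a mild integrated stress response, since conventional stress markers miss their small rise in ATF4 translation readouts. The student's question concerns total synthesis, and OPP detects a mild defect whether or not stress signaling causes it.

Grow all lines to matching density and give them the same OPP concentration for the same interval, such as 30 minutes. Equal timing matters most, because a small difference in labeling can mimic a small biological effect. Include cells without OPP to define background, and cycloheximide-pretreated cells to verify that labeling depends on translation.

Fix, permeabilize and perform the click reaction with one master mix. Gate single cells that were viable before fixation, and hold the instrument settings constant. Subtract each line's background from its median fluorescence, then divide the null value by the same-day parental value. Repeat on several days with independent clones. Report a ratio reproducibly below one as reduced global protein synthesis.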